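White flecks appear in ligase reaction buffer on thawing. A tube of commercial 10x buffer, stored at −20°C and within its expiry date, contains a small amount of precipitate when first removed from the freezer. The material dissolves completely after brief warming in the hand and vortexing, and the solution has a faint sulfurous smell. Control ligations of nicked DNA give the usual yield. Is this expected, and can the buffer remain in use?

Yes, this is expected, and the buffer can stay in use. The flecks are most likely DTT, which commonly comes out of concentrated buffer in the cold and also accounts for the faint sulfurous smell. Complete redissolution and normal control ligations show that the buffer is working.

A few habits will keep it that way:

- Thaw it fully and vortex until clear before pipetting, so each reaction gets the intended composition. A minute or two at 37°C is fine for stubborn flecks.
- Divide the clear solution into small aliquots at −20°C, because ATP and DTT deteriorate with repeated thawing and time on the bench.

Replace it if the precipitate stops dissolving or control yields fall.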